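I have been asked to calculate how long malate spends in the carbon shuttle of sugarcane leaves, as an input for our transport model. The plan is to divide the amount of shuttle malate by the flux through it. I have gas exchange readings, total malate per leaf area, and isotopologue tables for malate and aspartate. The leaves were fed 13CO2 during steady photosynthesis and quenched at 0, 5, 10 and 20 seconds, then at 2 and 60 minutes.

My residence time scales directly with pool size. The hour's labelling gives only an upper bound, since it can include slowly labelled, non-photosynthetic malate. Aspartate is nearly all active, so I'll use it as a clock. I'll regress percent unlabelled malate on percent unlabelled aspartate across individual 0–20 s samples, obtaining intercept a. The amount to divide by flux is total malate × (100 − a)/100.

This assumes both active pools label similarly fast, and experience elsewhere is mixed. I'll calculate residence time both ways, since the plateau might double it or barely change it.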